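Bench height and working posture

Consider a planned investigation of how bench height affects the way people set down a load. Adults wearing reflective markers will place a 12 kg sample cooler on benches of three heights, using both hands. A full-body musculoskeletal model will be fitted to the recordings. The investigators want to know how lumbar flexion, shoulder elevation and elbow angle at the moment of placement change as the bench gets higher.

Before choosing equipment, trace which inputs each outcome depends on. Simulated spinal forces depend on the loads applied at the hands, and in symmetric lifting, deriving those loads from the object's mass can exaggerate lumbar peaks at pickup and placement. Findings differ between laboratories, so anyone reporting such peaks should check their own setup for spikes in the pelvis residual, the artificial force that balances the model.

Here, every outcome is a joint angle. Inverse kinematics finds the pose that best matches the recorded markers, without using any forces. The cooler's weight does influence how a person moves, but that influence is already present in the marker positions. Measuring hand forces would leave the calculated angles unchanged.

Scale the model from a standing trial, run inverse kinematics on each lift, and review the marker fit. Identify placement from the vertical path of a marker on the cooler and read the three angles at that frame. Use the cooler as it is, and compare bench heights within each participant.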